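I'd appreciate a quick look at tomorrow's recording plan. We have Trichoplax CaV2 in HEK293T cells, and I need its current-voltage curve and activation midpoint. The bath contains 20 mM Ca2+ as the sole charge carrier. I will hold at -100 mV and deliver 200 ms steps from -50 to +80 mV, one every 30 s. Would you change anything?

Run it as written. When Ba2+ carries this channel's current, responses shrink with successive pulses despite 60 s rests, and each test step needs a 50 ms prepulse to -200 mV to keep the curve undistorted. Your charge carrier is Ca2+, which gives stable currents at 30 s intervals, and you are making no Ba2+ comparison, so ordinary steps are appropriate.

Plot the leak-subtracted peaks against voltage, convert them to conductance, and fit a Boltzmann function. Expect the largest current around +20 mV and half-activation around +5 mV.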